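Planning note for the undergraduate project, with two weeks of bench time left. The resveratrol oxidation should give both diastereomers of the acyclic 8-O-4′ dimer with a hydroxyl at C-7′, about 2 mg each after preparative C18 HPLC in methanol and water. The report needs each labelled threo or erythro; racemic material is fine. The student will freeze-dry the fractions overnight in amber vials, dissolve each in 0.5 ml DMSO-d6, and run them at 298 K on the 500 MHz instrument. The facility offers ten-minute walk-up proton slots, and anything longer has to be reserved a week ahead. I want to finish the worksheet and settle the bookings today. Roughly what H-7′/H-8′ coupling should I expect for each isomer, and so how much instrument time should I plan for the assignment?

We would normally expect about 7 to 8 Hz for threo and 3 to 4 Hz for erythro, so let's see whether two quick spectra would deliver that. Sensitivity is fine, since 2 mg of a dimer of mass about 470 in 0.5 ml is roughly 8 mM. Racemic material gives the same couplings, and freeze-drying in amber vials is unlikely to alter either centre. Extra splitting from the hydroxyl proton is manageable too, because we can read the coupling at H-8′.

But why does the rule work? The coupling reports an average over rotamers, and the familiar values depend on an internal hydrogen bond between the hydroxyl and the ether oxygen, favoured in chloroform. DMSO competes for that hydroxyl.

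We could therefore collect two clean spectra with no usable difference, and learn it too late to book anything longer. A reservation can be cancelled, so that possibility alone justifies making one today.

How much of the gap survives is beyond this argument, and we have to rely on the limited experimental evidence available for these dimers. In DMSO essentially none does. Both isomers give about 6 to 6.5 Hz, and their ROE patterns are alike too, with rotational averaging the suspected cause. What does differ is the carbon shifts, since C-7′ and C-8′ both lie roughly 0.5 to 1 ppm further downfield in threo. That pattern is established only within this family, and it needs both isomers measured under the same conditions.

Our worksheet should say that the couplings will be practically identical and cannot assign the pair. We plan two ten-minute proton slots, which will confirm that, and today reserve one overnight session per isomer for a carbon spectrum, with HSQC and HMBC to identify the two carbons. They should appear near 76 and 84 ppm. We label as threo the isomer in which both are further downfield. If only one isomer is isolated, or the two carbons disagree, we report the label as tentative.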